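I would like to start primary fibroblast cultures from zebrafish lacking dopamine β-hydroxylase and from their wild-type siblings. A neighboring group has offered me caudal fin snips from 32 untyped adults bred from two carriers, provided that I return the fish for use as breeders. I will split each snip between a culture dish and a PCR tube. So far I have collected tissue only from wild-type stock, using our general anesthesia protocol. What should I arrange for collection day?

Arrange for all 32 donors to receive tricaine at 0.08 mg/ml. General protocols typically use 0.16 mg/ml, which frequently kills adult dbh−/− fish, although they survive half as much. About eight donors should have that genotype, and your PCR will identify them only after exposure. A smooth start at full strength would prove little, since most donors are carriers or wild type.

Combine 4 ml of buffered 4 mg/ml stock with 196 ml of system water. Put in one donor and wait, probably longer than you are used to, until it loses balance and no longer reacts to a gentle pinch. Its gills should still move evenly. Take the snip and move the fish directly to clean water, staying until it swims properly. Skip any donor that remains reactive and seek veterinary advice, because intermediate concentrations have not been shown to be safe.

This is a working dose from a single laboratory, so check survival that afternoon and the following day against your genotypes. Also tell the owners that homozygotes sometimes die around mating, making carriers the safer breeders.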